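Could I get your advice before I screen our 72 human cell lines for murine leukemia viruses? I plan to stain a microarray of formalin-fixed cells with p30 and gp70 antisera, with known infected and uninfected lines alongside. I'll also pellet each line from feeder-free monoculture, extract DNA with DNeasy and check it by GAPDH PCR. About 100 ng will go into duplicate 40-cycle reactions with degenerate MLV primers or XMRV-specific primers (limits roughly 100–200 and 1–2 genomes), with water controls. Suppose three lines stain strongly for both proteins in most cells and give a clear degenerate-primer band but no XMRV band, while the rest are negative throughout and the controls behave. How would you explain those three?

I'd conclude that those three lines are infected with a murine leukemia virus other than XMRV.

Strong p30 and gp70 staining means that the cells are making both viral capsid and envelope proteins, and the degenerate PCR independently finds MLV sequence. Your XMRV assay is roughly a hundred times more sensitive than the degenerate one, so if XMRV were responsible for that band, the specific reaction should have been easily positive.

Could the bands just be stray mouse DNA? A mouse genome carries dozens of related proviruses, so a few cells' worth could give a band. But trace DNA cannot make most of the cells in a culture stain for two viral proteins, and it would have to land in exactly the three lines that stain while sparing the other 69. With no feeders, there is no obvious source of mouse cells either, so that doesn't explain your result. Infection does: 100 ng is roughly 15,000 diploid human cells' worth of DNA, so even one provirus per stained cell would be far above your detection limit.

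The likeliest agent is a xenotropic MLV, acquired during earlier passage through mice or from another infected culture. Sequence the products to identify it, and assay the supernatants for infectivity if you want to know whether it is being released. Meanwhile, treat the three as virus producers and culture them apart from your other lines.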